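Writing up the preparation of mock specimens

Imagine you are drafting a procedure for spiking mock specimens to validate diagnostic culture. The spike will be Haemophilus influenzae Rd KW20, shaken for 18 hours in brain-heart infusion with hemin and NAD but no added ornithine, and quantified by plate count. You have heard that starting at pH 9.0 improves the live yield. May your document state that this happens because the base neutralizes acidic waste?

1. **State the effect outright.** Under these conditions, the strain acidifies its broth, and starting at pH 9.0 yields about four times the viable cells of the usual pH 7.5.
2. **Present neutralization as the favoured explanation.** Growth that begins later or lasts longer could raise the count too.
3. **Specify plating to assign the spike's concentration.** Turbidity includes dead cells.
4. **Use this wording, which gives each claim its due weight.** "Adjust the broth to pH 9.0 with NaOH. This raises the 18-hour viable yield about fourfold, most likely by offsetting acidic waste."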